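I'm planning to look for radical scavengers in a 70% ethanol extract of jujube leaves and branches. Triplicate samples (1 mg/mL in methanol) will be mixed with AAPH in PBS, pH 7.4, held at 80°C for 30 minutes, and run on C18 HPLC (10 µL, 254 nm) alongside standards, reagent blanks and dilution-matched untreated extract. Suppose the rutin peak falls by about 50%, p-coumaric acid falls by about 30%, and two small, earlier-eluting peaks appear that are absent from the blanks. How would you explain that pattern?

AAPH decomposes on heating to carbon-centred radicals, which add oxygen to form peroxyl radicals. Its half-life at 80°C is roughly tens of minutes, so this incubation supplies a substantial radical dose, and compounds that intercept those radicals should lose peak area.

Heat alone could also shrink the peaks, and an untreated extract would not reveal this unless it was heated too. To overturn the interpretation, however, heating would have to account for most of the 50% and 30% losses. p-Coumaric acid is fairly stable under these conditions, and the glycosidic bond of rutin hydrolyses very slowly near neutral pH. Rutin's catechol can autoxidise, but its blocked 3-hydroxyl makes it much more stable than quercetin. A rough expectation is a loss of a few percent to perhaps a tenth in half an hour, well short of that observed. Extract heated in PBS without AAPH would measure this share.

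The order of the losses also fits radical chemistry. Rutin's catechol donates hydrogen atoms or electrons readily and forms a stabilised radical, whereas p-coumaric acid has only one phenolic hydroxyl and generally reacts more slowly.

The likeliest explanation is therefore that both compounds are consumed by scavenging AAPH-derived radicals, with rutin the more reactive in this mixture. The two new peaks are probably more polar oxidation or cleavage products, which elute earlier on C18. Their areas need not match the losses, since oxidation can weaken absorbance at 254 nm and yield many minor products. Treating each standard separately with AAPH, followed by LC-MS, would establish their origins.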